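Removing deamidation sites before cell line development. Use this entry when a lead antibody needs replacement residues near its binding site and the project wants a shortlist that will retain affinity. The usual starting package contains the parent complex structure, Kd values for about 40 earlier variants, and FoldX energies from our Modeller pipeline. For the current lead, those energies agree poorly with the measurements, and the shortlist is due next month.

1. Remodel the measured variants in Rosetta before dropping FoldX. Poor agreement may originate in the builder, whose systematic errors can outlast repair and averaging.
2. Use about 20 models per variant from each builder, with matching template and minimization, so that only the builder differs.
3. Correlate mean scores with RT ln Kd and validate the stronger combination on unused variants. Large gains are possible but have little evidence behind them.
4. Screen replacements with that same builder and score, retaining several per site, because single predictions remain unreliable.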